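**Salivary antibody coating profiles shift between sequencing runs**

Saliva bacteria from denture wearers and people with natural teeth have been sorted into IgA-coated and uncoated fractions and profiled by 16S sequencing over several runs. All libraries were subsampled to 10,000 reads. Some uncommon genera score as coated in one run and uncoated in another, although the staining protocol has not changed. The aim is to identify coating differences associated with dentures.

**Possible cause:** The two fractions of a specimen may have started with very different read totals, which can affect scores despite equal subsampling. One unconfirmed explanation is that denoising removes more rare variants from the smaller library, and subsampling cannot recover them. Establish the size and direction of any effect in your own data.

**Remedy:**

1. Return to the table as it stood before subsampling. For every specimen, record rel_depth = log2(coated reads / uncoated reads).
2. Plot this by run and denture status. If the denture groups occupy nearly separate ranges, no regression will untangle them. Resequence to similar depths or declare the confounding.
3. Rarefy, add a pseudocount to the coated (pos) and uncoated (neg) proportions, and compute index = −(log pos − log neg) / (log pos + log neg). Remove genera missing from 75% or more of specimens in any run.
4. Test rel_depth and run by PERMANOVA on Euclidean distances between index profiles. Test dentures after both, permuting within runs.
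5. Fit index ~ dentures + rel_depth + run + age + sex per genus, adding clinic if relevant, and control the false discovery rate. Do not rely on ComBat or percentile normalization to replace this step.
6. Bootstrap the hits, as the index is far from normal, and require a consistent direction across runs.

**Verification:** Plot each hit against rel_depth within groups. Doubt any that disappears on adjustment, among specimens with similar imbalance, or once zeros are removed. The index also depends on abundance, so repeat with log2(pos/neg) and a half-read pseudocount, here 0.00005. Environmental genera that look uncoated and vary by run may be contaminants.

**Reporting:** Give estimates with and without rel_depth. Check it against sorted cell counts and the percentage of coated cells, because a true coating difference could itself make the libraries unequal.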